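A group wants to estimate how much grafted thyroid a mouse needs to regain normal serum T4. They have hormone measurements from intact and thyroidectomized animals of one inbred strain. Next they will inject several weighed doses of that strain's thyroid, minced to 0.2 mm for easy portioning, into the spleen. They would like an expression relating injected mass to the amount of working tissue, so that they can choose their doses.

Hormone comes from surviving follicles, whereas the balance also weighs damaged ones. Treat each fragment as a cube of width d, injured to depth t on every face. Its intact core has width d − 2t, so an injected mass M supplies approximately

undamaged mass = M × (1 − 2t/d)³.

With an assumed t of 0.05 mm, the multiplier is 0.13 at 0.2 mm, 0.30 at 0.3 mm, and 0.63 at 0.7 mm. Width alone can therefore change the undamaged dose about fivefold. In practice, 0.2 mm pieces may vanish entirely, making the required mass look misleadingly high.

Oxygen diffusion favors a small d, but probably counts for less because splenic perfusion returns in about two days. Bleeding sets the practical upper limit.

Fix d at 0.7 mm and vary the dose by the number of pieces. Use a 20G needle, whose 0.6 mm bore passes the pliable tissue. If pilots bleed, use 0.5 mm and 23G throughout.

This model is unverified and laboratories disagree on outcomes, so confirm surviving follicles at four weeks before fitting T4 against dose.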